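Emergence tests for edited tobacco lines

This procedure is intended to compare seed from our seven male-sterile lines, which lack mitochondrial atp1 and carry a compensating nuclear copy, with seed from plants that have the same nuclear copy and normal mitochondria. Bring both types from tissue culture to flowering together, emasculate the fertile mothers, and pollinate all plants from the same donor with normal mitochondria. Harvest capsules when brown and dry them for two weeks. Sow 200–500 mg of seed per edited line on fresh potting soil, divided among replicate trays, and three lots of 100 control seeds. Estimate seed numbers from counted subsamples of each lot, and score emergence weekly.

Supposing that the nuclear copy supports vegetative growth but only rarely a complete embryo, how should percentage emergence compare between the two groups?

Emergence should be far lower for the edited lines, probably a few percent at most and zero in some, while most control seeds should emerge within two to three weeks.

Mitochondria are inherited maternally in tobacco, so normal pollen does not restore atp1. Embryos on edited mothers must rely on the nuclear copy, and most will fail. Control embryos retain the mitochondrial gene and develop normally.

At roughly 0.1 mg per normal seed, each edited sowing contains at least 2,000–5,000 seeds, and more if they are shrivelled. This allows rare successes to be seen. Stray normal seeds are unlikely with fresh soil and separately harvested capsules, and even five among 2,000 would add only 0.25 percentage points, leaving the contrast intact. Any seedling kept for further work can be confirmed by PCR specific for mitochondrial atp1.

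Calculate emergence for each line from its own estimated seed number, since equal weights will not contain equal numbers. Continue scoring until counts plateau, and report zero emergence alongside the number sown.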